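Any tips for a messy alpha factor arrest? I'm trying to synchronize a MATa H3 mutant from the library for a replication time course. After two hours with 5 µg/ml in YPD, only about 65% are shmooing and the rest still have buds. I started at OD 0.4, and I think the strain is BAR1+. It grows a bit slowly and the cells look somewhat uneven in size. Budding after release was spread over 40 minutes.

Most likely Bar1 is degrading your pheromone before this slow strain has all reached G1. Keep cells in log phase for several doublings, wash into fresh YPD at pH 3.9 to limit Bar1 activity, and start at OD 0.15 to 0.2. Add 10 µg/ml alpha factor, then another 5 µg/ml hourly. Allow about 1.5 doubling times, aiming for over 90% unbudded after brief sonication.

Run a known haploid wild type alongside and take flow cytometry samples:

- If both arrest poorly, try fresh peptide or delete BAR1, which lets you use 50 to 100 ng/ml.
- If only the mutant retains large buds and 2C DNA, it probably has a G2/M delay. Give it another 30 to 60 minutes.
- If its DNA peaks are shifted to 2C and 4C, restreak and test several colonies, and rebuild the mutant if none is haploid. Histone library strains can become diploid and still respond to pheromone, so the uneven size makes this worth checking before the time course.

For a sharper release, filter, wash twice with warm medium, and resuspend in ordinary prewarmed YPD with 50 µg/ml Pronase. Sample every five minutes and judge replication by DNA content, since budding can be delayed separately. If entry stays broad, the mutant may pass Start unevenly, so be careful about calling it a slow S phase.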